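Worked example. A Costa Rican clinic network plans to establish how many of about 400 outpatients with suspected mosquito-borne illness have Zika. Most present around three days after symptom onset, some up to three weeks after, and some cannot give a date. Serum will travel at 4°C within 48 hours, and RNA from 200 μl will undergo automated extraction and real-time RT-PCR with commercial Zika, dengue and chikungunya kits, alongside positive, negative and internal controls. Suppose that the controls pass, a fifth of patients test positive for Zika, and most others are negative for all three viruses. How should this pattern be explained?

RT-PCR detects viral RNA present in the specimen at the moment it is collected. In Zika infection, serum RNA is usually low, peaks around symptom onset and often becomes undetectable within about a week. Passing controls show that extraction and amplification worked, but cannot show that an infected patient still had RNA in their serum.

Could that timing hide enough infections to matter? Here it could. Patients sampled in the second or third week will often test negative despite having had Zika, and those without an onset date may also be late. Even at day three, some will fall below the detection limit of a 200 μl extraction. Two days at 4°C should cause little loss by comparison. Dengue and chikungunya RNA also clear from serum, so late cases of either can be negative too.

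**The roughly 80 positive patients are therefore a minimum count of Zika cases.** The triple-negative group probably mixes missed Zika, missed dengue or chikungunya, and other illnesses, in proportions that these results cannot establish.

The network should break down positivity by days since onset and add RT-PCR on urine or whole blood, where Zika RNA often persists longer. Late, undated and PCR-negative patients need IgM testing, ideally with a convalescent sample and neutralisation tests, although dengue cross-reactivity will leave some unresolved. Until then, the finding should be reported as “20% had detectable Zika RNA in serum.”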